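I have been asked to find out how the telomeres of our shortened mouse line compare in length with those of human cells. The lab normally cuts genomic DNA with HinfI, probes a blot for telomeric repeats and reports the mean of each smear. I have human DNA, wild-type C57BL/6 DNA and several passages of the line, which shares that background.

Matching smears would mislead me, because mouse fragments bring along around 10 kb of subtelomere, far more than human fragments do. I need to measure that extra length and remove it. I'll quantify the mouse digests fluorometrically, load them equally on one gel, and plot mean length M against total telomeric signal I. If M = S + kI fits well, extrapolating to zero signal gives the nontelomeric portion, S. I'll then compare M − S, with its uncertainty, against the human mean minus its own offset.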